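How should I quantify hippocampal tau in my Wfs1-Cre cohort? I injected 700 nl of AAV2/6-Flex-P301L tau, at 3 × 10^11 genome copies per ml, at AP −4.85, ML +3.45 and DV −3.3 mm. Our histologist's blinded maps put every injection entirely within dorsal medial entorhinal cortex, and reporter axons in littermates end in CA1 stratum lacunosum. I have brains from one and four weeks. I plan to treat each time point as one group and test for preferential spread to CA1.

Go ahead and compare CA1 with the dentate gyrus within each mouse, keeping one group per time point and predicting more tau in CA1 at four weeks.

That prediction becomes unsafe when injections sit more ventrally. At the same AP and ML, DV −3.7 gives dentate spread with weaker CA1 labeling, even in Wfs1-Cre mice. Your injections were at −3.3, all mapped dorsally, and your reporter confirms the projection. You have no ventral subgroup to separate and no reason for another pilot.

1. Stain serial sagittal sections from about 0.9 to 3.2 mm lateral for human tau. Outline CA1 and the dentate throughout the series, so that the answer does not depend on one plane.

2. Count a soma as positive when its signal is at least twice that of negative neurons in the same image.

3. Divide each subfield's count by its area, then calculate CA1 density minus dentate density for each animal. Expect a positive difference at four weeks, without committing to a particular ratio. Labeling should appear in CA1 stratum lacunosum, CA1 pyramidal cells and the subiculum, with little in the dentate.

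4. Examine the one-week brains. Tau should still be largely confined to entorhinal neurons, which supports the interpretation that the hippocampal signal arrived later.

5. Run in situ hybridization for transgene RNA. CA1 neurons also express Wfs1, so any that picked up stray virus could make human tau themselves. With dorsal injections, expect these to amount to a small minority of the tau-positive CA1 cells. Somata with human tau protein but no transgene RNA support transfer.

If those results hold, report preferential spread to CA1 as you intended. Include the coordinates and placement maps so that readers know the conditions under which the conclusion applies.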